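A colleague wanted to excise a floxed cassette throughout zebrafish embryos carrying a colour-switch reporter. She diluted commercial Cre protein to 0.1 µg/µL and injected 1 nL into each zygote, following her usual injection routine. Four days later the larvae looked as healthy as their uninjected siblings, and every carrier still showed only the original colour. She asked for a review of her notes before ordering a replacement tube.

The tube may be fine. She delivered 100 pg, which suits many mRNAs but is a tenth of what TAT-Cre protein needs, probably because nothing replenishes the protein after injection. She should repeat with 1 nL at 1 µg/µL, placing 1 ng in the cell. Roughly two thirds of carriers should then be healthy and show only the new colour. Caution is the bigger risk here, since even 0.5 ng leaves most larvae mosaic, while clear toxicity is expected nearer 10 ng. Lots may differ, so if healthy mosaics predominate, she should double the dose.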